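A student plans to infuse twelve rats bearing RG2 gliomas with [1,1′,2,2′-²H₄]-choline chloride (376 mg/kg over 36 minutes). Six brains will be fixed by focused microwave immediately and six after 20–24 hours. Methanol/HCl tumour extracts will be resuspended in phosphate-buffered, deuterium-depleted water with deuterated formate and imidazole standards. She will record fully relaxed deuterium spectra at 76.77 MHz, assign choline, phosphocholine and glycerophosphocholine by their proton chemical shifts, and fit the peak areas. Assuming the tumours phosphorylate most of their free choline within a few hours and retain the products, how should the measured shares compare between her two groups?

If the final shares were wrong despite good standards, the first suspect would be peak assignment, since formate and imidazole cannot confirm the identity of a choline peak. Deuterons and protons, however, experience essentially the same electronic shielding, so their shifts agree in ppm. Neighbouring deuteriums introduce offsets of roughly a few hundredths of a ppm, similar in all three compounds. The oxygen-bearing methylenes lie near 4.05 ppm for choline, 4.17 for phosphocholine and 4.31 for glycerophosphocholine. A small common offset cannot reorder them, and buffering steadies the pH-sensitive phosphocholine position.

The next suspect would be overlap, because those gaps are only about 9–11 Hz at 76.77 MHz. Quadrupolar relaxation broadens deuterium lines, but these small, mobile molecules should give widths of a few hertz in a well-shimmed extract. The nitrogen-bearing methylenes are more crowded, yet fitting both sets should distinguish the compounds. A minor component may be imprecise, but a large shift between pools would remain evident. Each compound carries four deuterons, so fully relaxed areas compare directly.

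Further back, label could change form or be lost before measurement. Microwave fixation stops postmortem enzyme activity, the carbon-bound deuterons do not readily exchange, and brief, cold acid extraction should cause little ester hydrolysis. Label incorporated into phosphatidylcholine will largely escape the aqueous measurement. That can lower the late signal and means the shares describe only the soluble pool, but it would not restore free choline's share.

The immediately fixed tumours should therefore show the larger free choline share, probably the largest single component, with some phosphocholine already formed during the infusion and little glycerophosphocholine. At 20–24 hours, free choline should be small or undetectable, with phosphocholine and glycerophosphocholine making up most of the measured signal. Glycerophosphocholine should gain share as labelled membrane lipid turns over, although its exact balance with phosphocholine cannot be predicted from these facts.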